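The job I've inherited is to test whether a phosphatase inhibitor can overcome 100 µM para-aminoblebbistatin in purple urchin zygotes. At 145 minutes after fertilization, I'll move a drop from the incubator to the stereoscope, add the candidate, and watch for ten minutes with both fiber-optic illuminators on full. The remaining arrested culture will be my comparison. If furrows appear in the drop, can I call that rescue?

The sample receiving the intervention is also the only one being watched. Whenever that happens, the conditions of watching become a second treatment. Intense light can disable a compound or warm a small volume, and its effects will begin at just the time that makes the intended intervention look responsible.

My drop gets both candidate and lamps, while the comparison gets neither. I could credit an entirely inactive candidate with restoring contraction.

Indeed, the lamps alone can suffice. At this stage, 5–7 minutes of intense fiber-optic light can start these embryos furrowing without washout, however photostable the blocker is supposed to be. It is probably being inactivated, with heating still a possible contributor. Furrows in this design would therefore not establish rescue.

I'll divide the arrested culture under dim light, add candidate to one portion and its solvent to another, and keep both dark at the same temperature. A third portion, with solvent, will get seven minutes of full illumination to check that the embryos can recover. I'll fix all three at ten minutes under dim light, and claim rescue only if the dark candidate portion furrows more than the dark solvent portion.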